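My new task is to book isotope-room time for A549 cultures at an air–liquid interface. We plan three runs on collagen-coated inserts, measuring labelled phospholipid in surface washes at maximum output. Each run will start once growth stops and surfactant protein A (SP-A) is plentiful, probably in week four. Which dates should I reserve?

The dates hang on a marker several steps removed from the output, and any of those steps could fail without dimming it. I remember that B cells can fire their first signal in response to the cytokine IL-13 and still barely change afterwards. If SP-A is similarly hollow, I'd record a declining output as the maximum.

In submerged, unpassaged A549 cultures in DMEM, secretion per unit protein tops out near day 7. Later arrest and rebounding SP-A accompany cell death and vanishing phosphatidylglycerol synthesis. Inserts may behave differently, so I'll book only a pilot, with 48-hour labellings ending 4, 7, 10 and 25 days after air exposure, and viability stains on spare inserts. The three runs will go wherever healthy cells secrete most per unit protein.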